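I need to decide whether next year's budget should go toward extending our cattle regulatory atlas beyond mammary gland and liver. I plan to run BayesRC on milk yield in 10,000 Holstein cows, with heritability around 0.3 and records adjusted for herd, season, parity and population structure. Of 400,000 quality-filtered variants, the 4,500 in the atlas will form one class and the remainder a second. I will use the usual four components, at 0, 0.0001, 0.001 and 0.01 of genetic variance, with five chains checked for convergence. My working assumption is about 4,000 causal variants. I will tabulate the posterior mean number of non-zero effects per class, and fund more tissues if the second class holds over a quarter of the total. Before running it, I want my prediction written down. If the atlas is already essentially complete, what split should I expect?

A complete atlas would put about 4,000 causal variants in the first class and none in the second, but my table will combine a few effects the data can identify with thousands they barely see. A variant in the smallest component explains 0.00003 of phenotypic variance. With 10,000 cows, that raises its expected chi-squared from 1 to about 1.3, so individually it looks almost exactly like a zero.

The posterior count adds up these uncertain inclusions over 395,500 variants in the second class. Even if I recovered all 4,000 in the atlas, about 1,330 outside would reach my threshold, an average inclusion probability of just 0.34%. If the model explains the atlas signal with 2,000 somewhat larger effects, only 670 are needed.

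The data do limit this, because 670 of the smallest effects amount to about 7% of genetic variance. Tens of thousands of false inclusions are therefore implausible. But several percent could easily be misplaced, since long Holstein haplotypes let outside variants stand in for atlas ones, and uncertainty about a true count of zero can only push its mean upward. Adjusting for herd and structure deals with confounding, and five chains check sampling, but neither resolves this ambiguity.

I have also assumed that every causal variant passes filtering. Rare or poorly called ones may drop out, leaving their signal to neighbours that are mostly in the second class. Coding variants could land there too, and more tissues would fix neither problem.

My prediction is therefore hundreds to perhaps a couple of thousand effects outside even a complete atlas, or very roughly a tenth to a half of the total. I am confident the share will be well above zero, but unsure which side of a quarter it will fall on.

I will drop the fixed threshold and first simulate phenotypes on these genotypes, with complete and incomplete atlases, hiding some causal variants from the analysis. The split will guide the budget only if those cases separate clearly.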